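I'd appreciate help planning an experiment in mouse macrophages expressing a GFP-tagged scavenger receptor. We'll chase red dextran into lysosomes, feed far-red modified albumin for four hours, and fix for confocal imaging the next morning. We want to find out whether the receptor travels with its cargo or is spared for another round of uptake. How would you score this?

The usual approach is to count green dextran spots and call the receptor spared if there are none, but that can overlook delivery. For FcRn-EGFP in HMEC-1 endothelial cells given antibody for six hours, fixed lysosomes can show ligand without GFP in neutral buffer, whereas permeabilized cells show both within LAMP-1 compartments. Whether macrophages do likewise with your receptor is unknown, so plan for it.

Prepare parallel coverslips without dextran, following the procedure that works for FcRn. Fixation is 3.4% paraformaldehyde for 15 minutes, and permeabilization is 0.25 mg/mL saponin in neutral PBS for 20 minutes, each at room temperature. Follow with 10 μg/mL antibody against mouse LAMP-1 and a red secondary diluted in 0.25 mg/mL saponin. Keep the imaging buffer neutral. Include albumin-free cells, plus untransfected ones to reveal autofluorescence.

Score GFP above those controls in structures containing both albumin and LAMP-1 as arrival in late endosomes/lysosomes. Should they remain dark, call the receptor neither spared nor destroyed. Sample earlier or add lysosomal protease inhibitors, and permeabilize those samples too.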